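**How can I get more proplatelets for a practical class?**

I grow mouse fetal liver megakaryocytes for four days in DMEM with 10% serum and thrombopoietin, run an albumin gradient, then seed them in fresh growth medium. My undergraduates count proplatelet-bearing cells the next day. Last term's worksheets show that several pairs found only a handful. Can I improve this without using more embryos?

**Best answer:** Leave your four days in serum alone, since the cells need to cycle to mature. As soon as they come off the gradient, wash gently and seed in warm DMEM without serum. More should make proplatelets within 24 hours than in growth medium, apparently because starvation parks them in G1, when extension happens. It also works for marrow cells, even without their usual hirudin.

Other people's results vary, so rehearse with three separate preparations, with and without serum. Match thrombopoietin, and compare live counts alongside percentages.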